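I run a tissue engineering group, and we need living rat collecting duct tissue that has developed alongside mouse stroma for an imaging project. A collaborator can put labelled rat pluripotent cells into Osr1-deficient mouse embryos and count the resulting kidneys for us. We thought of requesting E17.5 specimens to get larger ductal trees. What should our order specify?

Request E13.5 embryos and let the ducts branch in filter culture, using DMEM plus 10% serum for five to seven days. Waiting for bigger organs risks receiving no rescued ones, since hosts need around 30–40% rat cells in their tails to form kidneys, a load apparently fatal by E14.5 or so.

Have your collaborator supply genotype, kidney count and tail flow cytometry for every embryo, including those without kidneys. Sort the nulls by rat percentage to see where usable organs begin, because the quoted range is only a preliminary guide.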